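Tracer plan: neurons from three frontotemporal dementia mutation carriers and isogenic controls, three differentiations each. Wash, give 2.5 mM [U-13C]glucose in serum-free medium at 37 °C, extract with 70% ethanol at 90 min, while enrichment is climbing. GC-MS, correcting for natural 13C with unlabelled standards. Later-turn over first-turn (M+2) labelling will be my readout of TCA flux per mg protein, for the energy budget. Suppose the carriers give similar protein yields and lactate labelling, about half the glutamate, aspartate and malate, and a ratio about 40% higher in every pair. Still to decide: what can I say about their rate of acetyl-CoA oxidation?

The halved pools matter because enrichment is still climbing at 90 min. Before isotopic steady state, labelling progresses according to flux divided by pool size. Glutamate and aspartate exchange rapidly with cycle intermediates and act as reservoirs that label must fill, so smaller pools let later-turn species appear sooner even at an unchanged flux.

Is that effect large enough to explain a 40% rise? Halving the pools at constant flux roughly doubles their fractional turnover, so carriers at 90 min would resemble controls at about 180 min. Early in labelling, the later-turn to M+2 ratio grows roughly in proportion to time, so it could approximately double, with a smaller rise as it approaches its plateau. The observed increase sits comfortably within that range. If the proportional approximation held, flux would be about 1.4 × 0.5, or 0.7 times control. That is only a rough illustration, but it shows that even the direction is unresolved.

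Similar protein yields do not correct for this, since the pools per mg are still halved. Similar lactate labelling suggests comparable pyruvate enrichment, but says little about downstream turnover. Agreement across isogenic pairs shows that the phenotype is reproducible, and a pool effect would be just as reproducible.

I can report smaller pools and faster progression of label into later-turn species. I cannot claim increased acetyl-CoA oxidation or put a 40% increase into the energy budget, because the rate could be unchanged or lower.

To obtain a rate, I'll sample at roughly 15, 30, 60, 90, 180 and 360 min, quantify absolute pools with internal standards, and fit a non-stationary flux model that includes amino acid exchange and dilution by unlabelled acetyl-CoA. Mitochondrial oxygen consumption per mg protein, in the same medium, will provide an independent check.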